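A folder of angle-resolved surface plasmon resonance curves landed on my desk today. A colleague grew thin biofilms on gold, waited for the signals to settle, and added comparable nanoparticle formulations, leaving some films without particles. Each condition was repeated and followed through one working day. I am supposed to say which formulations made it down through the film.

I shouldn't judge by dip position. A loosening film can pull the angle downward for roughly this whole recording, even with particles arriving. Their scattering or absorption should lift the dip's floor sooner.

So I'll fit that minimum reflectivity without normalising the curves, take R(t) − R(injection), and remove the blank films' drift. Bigger, quicker rises rank higher if they persist beyond the variation between repeats.

This readout is only narrowly tested, and I'll want confocal confirmation. Rearranged biofilm can lift the floor too, while faintly scattering particles might leave it flat.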